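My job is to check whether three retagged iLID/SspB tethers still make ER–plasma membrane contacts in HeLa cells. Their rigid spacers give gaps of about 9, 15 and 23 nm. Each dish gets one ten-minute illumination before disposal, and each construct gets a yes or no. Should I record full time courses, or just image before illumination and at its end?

I am treating links of unequal length alike, and length can change how a whole patch of links behaves, probably by letting more engage. With these tethers, longer spacers give faster, larger contacts that fade more slowly and less completely, contrary to what effective concentration suggests.

That would mislead me if I attributed differences in strength to the tags, or reused cells assuming that they had reset. But each construct only has to beat its own unstimulated image, once. Ten minutes covers several formation half-times even for the shortest. I'll take the two images and look for new puncta in the plasma membrane partner's channel.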